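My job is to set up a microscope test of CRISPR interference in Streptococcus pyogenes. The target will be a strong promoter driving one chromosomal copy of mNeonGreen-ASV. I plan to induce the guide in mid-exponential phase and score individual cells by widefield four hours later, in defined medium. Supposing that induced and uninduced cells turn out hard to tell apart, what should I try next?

Before ordering more guides, I notice that I am asking for a fall in a signal that has already been lowered on purpose. Anything that shortens a reporter's life also shrinks the starting pool, and with too small a pool, on and off look alike.

My uninduced cells are that starting pool. If they sit at background, a perfect guide will look useless, and I could throw away one good design after another.

In this species I should expect just that, since ASV leaves single-copy mNeonGreen nearly invisible by widefield. The dimming is far worse than its decay rate predicts, and is unexplained. LDD, despite its reputation as a non-degradable control, keeps cells visible and sheds about half its signal in the three hours after translation stops.

So I'll change the tag first, using the species' own full ssrA tag with its last three residues changed to LDD. At 100× and roughly 300 ms, uninduced cells must clearly outshine a promoterless strain made at the same site. Then I'll retest the original guide, looking for dimmer cells at four hours without expecting dark ones.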